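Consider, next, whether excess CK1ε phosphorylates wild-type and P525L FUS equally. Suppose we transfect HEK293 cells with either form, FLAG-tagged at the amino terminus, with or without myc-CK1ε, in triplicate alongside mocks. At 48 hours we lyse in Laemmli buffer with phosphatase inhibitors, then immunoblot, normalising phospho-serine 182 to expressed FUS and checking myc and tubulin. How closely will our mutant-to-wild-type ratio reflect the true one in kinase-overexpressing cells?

The P525L substitution weakens the carboxy-terminal nuclear localisation signal of FUS, moving more protein into the cytoplasm and potentially into granules. Any resulting change in access to CK1ε is part of the true difference being measured. Direct lysis in Laemmli buffer recovers nuclear, cytoplasmic and most granule-associated FUS, so the two forms should be sampled comparably. The mutation is also far from the phosphoserine epitope.

The FLAG tag could conceivably alter recognition by the kinase, particularly as it is acidic and CK1 favours acidic or previously phosphorylated sequences. That preference, however, chiefly concerns residues a few positions from the target, whereas the tag lies about 180 residues away along a disordered chain. Both constructs also carry the same tag, so a shared proportional effect cancels. To distort the ratio, it would have to affect one form substantially more than the other, and there is little reason to expect that when it leaves the carboxy-terminal import signal free.

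Endogenous FUS is another consideration, because it can be phosphorylated and runs close to the tagged protein. If included in both measurements, it would pull the ratio towards one. As a rough illustration, if it made up a tenth of the FUS in kinase-expressing cells, a true twofold difference would read as about 1.9-fold. It would matter greatly only if tagged expression were weak and the bands unresolved, which a total FUS blot alongside the mocks would reveal.

The measured ratio should therefore reflect the true one reasonably closely, within ordinary immunoblot precision. Phosphoserine 182 should be divided by FLAG signal within the linear range, including any mobility-shifted species, with myc confirming comparable kinase expression. Roughly, a twofold difference should be evident, whereas one of 10–20% may not be resolved.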